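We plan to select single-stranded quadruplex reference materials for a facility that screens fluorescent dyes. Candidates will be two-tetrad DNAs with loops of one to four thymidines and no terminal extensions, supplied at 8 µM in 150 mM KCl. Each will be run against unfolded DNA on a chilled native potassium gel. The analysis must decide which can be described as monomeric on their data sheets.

Candidates migrating with or slightly behind unfolded DNA will await further testing, because both monomer-formers and multimers appear there. Immediate loss of all imino NMR signals in D2O will count as monomer, and overnight persistence of several as evidence of multimer. Since concentrated NMR samples favour association, persistence will prompt separate tenfold dilutions of DNA and potassium, with relatively strengthened peaks assigned to monomer. We will accept candidates whose monomer peaks dominate after DNA dilution and which, as supplied, melt without hysteresis at 295 nm and 0.2°C per minute.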